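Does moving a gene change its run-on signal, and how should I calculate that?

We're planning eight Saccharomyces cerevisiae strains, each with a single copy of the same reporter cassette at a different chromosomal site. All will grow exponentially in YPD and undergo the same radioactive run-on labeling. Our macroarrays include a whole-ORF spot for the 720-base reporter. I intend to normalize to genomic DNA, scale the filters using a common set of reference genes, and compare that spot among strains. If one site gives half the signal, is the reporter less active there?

Best answer: Yes, that is the right reading, and your calculation suits the question.

These arrays cause trouble when you compare genes of different lengths. In yeast under your conditions, run-on signal falls with ORF length more steeply than Pol II ChIP signal does, and normalizing to genomic DNA leaves the difference in place. Someone ranking assorted genes therefore needs to subtract the gap between the run-on and ChIP length curves, fitted for each probe design.

You are comparing one 720-base ORF with itself, on the same probe, with the same growth and labeling conditions. Length doesn't vary among your eight measurements, so it cannot account for a difference among them. Your reference genes are also the same in every strain, and their lengths drop out when you take ratios.

Divide each spot by its genomic DNA signal, scale to the reference genes and average your replicates. Then express each insertion site relative to one chosen site, and report a ratio of 0.5 as half the reporter's run-on activity.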